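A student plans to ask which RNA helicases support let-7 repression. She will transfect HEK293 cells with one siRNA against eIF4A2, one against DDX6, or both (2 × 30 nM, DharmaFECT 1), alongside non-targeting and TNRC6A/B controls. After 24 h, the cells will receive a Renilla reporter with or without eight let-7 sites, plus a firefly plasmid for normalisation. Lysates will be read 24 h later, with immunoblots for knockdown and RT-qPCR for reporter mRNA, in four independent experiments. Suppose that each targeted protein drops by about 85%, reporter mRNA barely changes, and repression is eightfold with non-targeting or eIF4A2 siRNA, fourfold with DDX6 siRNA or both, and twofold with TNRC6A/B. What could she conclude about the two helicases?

The main concern is that each helicase is targeted by one siRNA, so the DDX6 effect could come from silencing another gene. General effects on expression or cell health should largely cancel against the firefly and site-free reporters. An off-target would therefore have to hit the let-7 pathway hard enough to halve repression. That is possible, but less likely than an effect of the confirmed 85% loss of DDX6, a known partner of the CCR4–NOT complex recruited by TNRC6. Competition for Argonaute is also a poor explanation, since the non-targeting and eIF4A2 siRNAs leave repression at eightfold.

The remaining 15% of eIF4A2 could be enough to function, which limits the negative result. However, depletion has no effect even when DDX6 is scarce, and the TNRC6A/B control shows that a further drop would have been measurable.

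She could reasonably conclude that DDX6 supports let-7 repression of this reporter, mainly at the level of translation, since mRNA barely changes. eIF4A2 makes no detectable contribution at this depth of knockdown, either alone or as a backup for DDX6. The remaining fourfold repression could reflect residual DDX6 or other effectors. Rescue with siRNA-resistant DDX6 would confirm the assignment.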